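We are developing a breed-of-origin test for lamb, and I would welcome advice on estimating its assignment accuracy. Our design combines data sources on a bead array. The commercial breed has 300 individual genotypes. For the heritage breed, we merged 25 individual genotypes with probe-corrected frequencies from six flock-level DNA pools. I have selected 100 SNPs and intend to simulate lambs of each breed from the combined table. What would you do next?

Your heritage frequencies need attention first, because they come partly from pools. Measurement error, and probably undetected rare alleles, can widen the apparent gap between breeds and make assignment look too easy. Leave the commercial frequencies alone.

Have the sheep from a few pools typed singly, avoiding calibration animals if possible. Compare their pooled and individual Fst against the commercial breed, across the array and at your 100 SNPs. Evidence on the size of this excess is thin, so you need your own figure.

Next, move heritage zeros to 0.025 and ones to 0.975, revising that margin according to how common the overlooked alleles really are. For every heritage frequency f, sample Beta(kf, k(1 − f)), initially with k = 200, until a value lands nearer the commercial frequency than f does. Accepting draws in both directions would only add noise.

Simulate from these values, reducing k until panel Fst drops by at least the excess you measured. Treat them as cautious simulation inputs only. Finally, repeat with flocks that did not inform SNP choice, since selection adds its own optimism.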